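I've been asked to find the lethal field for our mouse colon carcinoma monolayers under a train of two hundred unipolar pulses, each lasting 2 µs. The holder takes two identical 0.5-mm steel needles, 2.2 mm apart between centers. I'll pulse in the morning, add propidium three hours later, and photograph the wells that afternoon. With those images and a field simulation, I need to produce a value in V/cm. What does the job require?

First, will this holder do? Thin cathodes bubble heavily when lethal trains use unipolar pulses of 100 µs or longer. The simulation contains no gas, and the bubbles probably distort the field, although that part is unproven. For those pulses I would fit a 1.2-mm cathode.

Mine last 2 µs, comfortably inside the range of 10 µs or less where bubble-free pulsing with matched thin needles works. Labs don't all see the same behavior, so I'll glance at the cathode during the strongest train, but I have no reason to rebuild anything. The schedule is also fine, since three hours falls within the 2–4 hours when stained lesions are largest.

That leaves the ordinary procedure.

1. I'll confirm the needle spacing and simulate the two 0.5-mm electrodes with 1 V between them.
2. In pilot wells, I'll find two voltages that place the lesion edge 0.3–1 mm from the anode. That range is workable, though not shown to be the best.
3. I'll treat separate replicate wells at each voltage, and leave some unpulsed to show background staining.
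4. At three hours, I'll stain with 75 µM propidium and take images with a calibrated scale.
5. I'll measure from each needle's center to the lesion edge, at right angles to the line joining the needles. With identical electrodes and no gas, I can use both the anode and the cathode.
6. I'll look up the simulated field at each distance and multiply it by the voltage applied to that well.
7. I'll average the readings within each well, then report the mean and scatter across wells, together with the pulse settings and staining time.

I'm keeping the existing needles and measuring at both of them.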